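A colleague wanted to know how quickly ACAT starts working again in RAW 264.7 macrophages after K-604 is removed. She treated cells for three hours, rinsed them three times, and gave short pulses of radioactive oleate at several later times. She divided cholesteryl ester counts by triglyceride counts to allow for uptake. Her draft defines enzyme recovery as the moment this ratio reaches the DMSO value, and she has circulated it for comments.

The draft's definition is likely to declare recovery too early. Esterification in living cells reflects both working enzyme and the cholesterol within its reach, and that cholesterol piles up during inhibition. The ratio can thus reach the control value while some enzyme remains blocked, then climb well beyond it. Triglyceride labeling says nothing about this pool, and total cholesterol can miss it. Even a five-minute treatment would not avoid the problem.

The essential revision is to give solubilized enzyme the same surplus of cholesterol in every sample.

She should repeat the treatment in six-well plates, rinsing drug and DMSO wells alike and collecting triplicates before washout and after 15, 30, 60, 90 and 120 minutes. Each well is lysed in 75 µL of 2.5% CHAPS, 1 M KCl, 50 mM Tris and 1 mM EDTA with protease inhibitors, and a portion is kept for protein.

Next, 10 µL goes into 100 µL of mixed micelles made of 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. After vortexing and five minutes on ice, she should add about 10 nmol radiolabeled oleoyl-CoA bound to albumin and shake at 37°C for exactly ten minutes. Chloroform:methanol (2:1) stops the reaction and extracts the lipids, with 50 µg cholesteryl oleate as carrier. TLC in petroleum ether:diethyl ether:acetic acid (90:10:1) isolates the ester for counting.

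Activity equals blank-subtracted dpm divided by the product of dpm per pmol, minutes and mg protein assayed. She should plot it as a percentage of DMSO at each time.

Her controls should establish linearity with time and protein, and dose-dependent inhibition without washout, which K-604 retains through this preparation. Recovery may take roughly an hour, although her macrophages could differ. Any remaining overshoot calls for checking cholesterol saturation and ACAT abundance.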